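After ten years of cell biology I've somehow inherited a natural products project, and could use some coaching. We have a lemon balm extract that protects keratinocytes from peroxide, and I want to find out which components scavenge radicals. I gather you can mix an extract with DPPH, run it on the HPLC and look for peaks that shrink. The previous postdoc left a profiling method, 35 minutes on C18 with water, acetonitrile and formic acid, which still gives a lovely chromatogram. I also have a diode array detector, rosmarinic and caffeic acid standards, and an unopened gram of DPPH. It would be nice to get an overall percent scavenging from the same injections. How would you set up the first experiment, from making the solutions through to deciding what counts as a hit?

Keep the inherited method for finding the peaks that shrink, but plan to measure overall scavenging separately on the same mixtures. DPPH can be reduced during a water-rich gradient, and acid adds to the loss, so its peak may shrink or vanish without any help from your extract.

On the day, dissolve 7.9 mg of DPPH in 10 mL of methanol (2 mM) and wrap it in foil. Make the extract at 1 mg/mL in 70% methanol, spin it, and prepare four twofold dilutions. Mix 300 µL of each concentration with 300 µL of DPPH, alongside a matching untreated tube with methanol replacing the DPPH. Include DPPH plus extract solvent as your control, and 0.2 mM rosmarinic acid in place of extract as a positive control.

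After 30 minutes in the dark, dilute an aliquot 15-fold in methanol and read it at 517 nm. Percent scavenging is 100 × (1 − sample/control), after subtracting the matching untreated reading. Choose the concentration giving about 50 to 70%, plus the next one down. Too little radical barely changes the peaks, while a large excess hides differences between them.

For HPLC, prepare those treated and untreated pairs in triplicate, staggered so each reacts for 30 minutes before injection. Spin, inject 5 to 10 µL, and record 280, 330 and 517 nm. Run both standards to match retention and spectra, and DPPH alone to identify its peaks.

To get scavenging from the same injections later, drop the formic acid if your separation allows, and inject DPPH alone at 0.5 to 3 mM using your gradient and injection volume. Plot the area ratio of the radical (517 nm) to its earlier-eluting reduced form (330 nm). Work above where it levels off, perhaps at 2.5 mM final, with the extract scaled to match. If the DPPH area is repeatable, linear with concentration and gives percentages matching the photometer, you can use the same injections from then on.

I would call a hit any peak that loses at least 20% of its area, exceeds three times the replicate variation, and falls further when there is more DPPH per unit of extract. Expect rosmarinic acid to dominate, and treat new peaks as reaction products. DPPH reactivity does not establish cell protection, so follow up by testing rosmarinic acid on your keratinocytes at the concentration the extract supplies.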